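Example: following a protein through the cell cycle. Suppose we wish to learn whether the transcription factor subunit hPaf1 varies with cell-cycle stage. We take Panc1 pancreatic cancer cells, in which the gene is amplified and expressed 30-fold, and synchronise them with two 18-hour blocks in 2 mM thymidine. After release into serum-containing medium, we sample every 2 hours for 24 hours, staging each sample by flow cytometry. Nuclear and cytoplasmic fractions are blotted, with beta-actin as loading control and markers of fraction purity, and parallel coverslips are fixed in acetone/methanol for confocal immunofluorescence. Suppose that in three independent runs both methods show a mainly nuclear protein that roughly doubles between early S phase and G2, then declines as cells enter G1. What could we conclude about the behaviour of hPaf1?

Thymidine does more than hold cells at the start of S phase: it causes replication stress while growth continues, so part of the rise could reflect recovery. However, recovery alone would not readily explain a fall timed to G1 entry, as staged by flow cytometry. Thymidine-free cells sorted by DNA content would confirm the amplitude.

Acetone/methanol can extract soluble protein, and fractionation can let nuclear protein leak out. Those losses would need to vary about twofold with stage, and in step across two different methods, which is unlikely. Your purity markers help here, and the actin-normalised blot argues against simple cell growth. Mitotic samples need care because the nuclear envelope has broken down.

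The 30-fold overexpression could saturate binding partners or degradation, but that would more likely blunt an oscillation than create one. It limits extrapolation without undermining the measurement in these cells.

You can conclude that, in synchronised Panc1 cells, hPaf1 is mainly nuclear and varies with the cycle, rising about twofold from early S to G2 and falling on entry to G1. Whether synthesis or degradation drives this, and whether cells with normal expression behave likewise, remain separate questions.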